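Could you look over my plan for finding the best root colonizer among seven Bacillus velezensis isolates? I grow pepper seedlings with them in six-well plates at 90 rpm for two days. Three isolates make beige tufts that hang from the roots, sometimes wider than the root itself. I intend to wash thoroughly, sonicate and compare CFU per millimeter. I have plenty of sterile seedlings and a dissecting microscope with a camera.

Replace the thorough wash with two slow dips, and also score each isolate on how well it passes to a second seedling. Tufts that wide may hold most of the root's bacteria, and they tear off easily. Washing them away could make an excellent colonizer look ordinary, particularly as loose pieces may help start biofilms elsewhere.

Prepare two batches of six or more seedlings per isolate, with a few extra to photograph before and after the dips. After colonization, dip them all identically and harvest one batch. Transfer each plant in the other batch to fresh medium containing only a sterile seedling, keeping track of the newcomer. Shake for another 48 hours, then dip and harvest the newcomer's root.

Sonicate each harvested root in 1 mL of saline for long enough that counts plateau, confirm dispersal at high magnification, and plate. Make one ranking of mean log CFU/mm per assay. An isolate that tops both is your choice. If they disagree and your pictures show tufts falling away, lean on the transfer ranking. Performance in soil will still need a pot test.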